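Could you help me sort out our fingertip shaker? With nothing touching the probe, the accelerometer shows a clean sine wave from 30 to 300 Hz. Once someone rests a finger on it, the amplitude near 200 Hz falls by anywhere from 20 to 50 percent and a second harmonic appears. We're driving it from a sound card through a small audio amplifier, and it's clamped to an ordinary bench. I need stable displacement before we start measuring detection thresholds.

Most likely the finger is damping or shifting a resonance near 200 Hz, so amplitude depends on how hard each person presses. That pressure can also push the coil off center, producing the second harmonic. I'd control the contact first, then calibrate with the finger in place.

Support the hand and rest the fingertip on a rigid surround, mounted separately from the shaker, with about a 1 mm gap around the probe. Set a constant indentation of 0.5 to 1 mm, or a probe force around 0.5 N.

To separate the causes, sweep at constant voltage, unloaded and then with light and firm contact, recording both acceleration and amplifier output.

- If a peak near 200 Hz flattens or moves, it is resonance loading. Shorten and stiffen the probe, and tighten the accelerometer mounting.
- If the harmonic grows with force while the voltage stays clean, suspect coil offset or rubbing. Reduce the preload and keep it along the axis. If pressing harder helps, the probe was probably losing contact.
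- If reclamping moves the peak, the mount is resonating. Bolt the shaker to a 10 to 20 kg block on rubber pads.
- If the voltage sags or distorts, lower the level or use a stronger amplifier. Turn off sound card enhancements too.

For each participant and frequency, measure the fundamental and adjust the drive until it is within about 5 percent of target. Displacement is acceleration divided by (2πf)², so 1 µm peak at 200 Hz is 1.58 m/s² peak. Record every trial and calculate thresholds from measured displacement. If it still wanders, use a larger shaker or a piezo actuator with position feedback, which a finger loads much less.

Check distortion at realistic levels before buying anything. Thresholds near 200 Hz are usually well below a micron, where the harmonic may be negligible (aim for at least 30 dB down). Use masking noise so people can't detect the stimulus by ear.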